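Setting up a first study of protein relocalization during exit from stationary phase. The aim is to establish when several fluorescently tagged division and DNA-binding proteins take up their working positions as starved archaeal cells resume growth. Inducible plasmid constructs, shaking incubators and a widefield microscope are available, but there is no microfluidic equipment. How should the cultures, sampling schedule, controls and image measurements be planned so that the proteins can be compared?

Use a batch time course, diluting starved cultures into warm medium and imaging a fresh sample at each point. Pilot one division protein and one DNA-binding protein first. These settings assume something like Haloferax volcanii, so scale them to your organism.

For the cultures and sampling:

- Use the same background, vector and, where possible, fluorophore. Run three biological replicates on separate days, with all strains in parallel.
- Standardize starvation, for example at 48 hours after the OD plateaus, because culture age affects lag.
- Try stable, polymerizing fusions such as FtsZ1 without inducer first. The Haloferax tryptophan promoter leaks in stationary phase, and even mild continuous induction can produce persistent foci, probably aggregates. Omitting tryptophan requires trpA on the plasmid or chromosome.
- For fusions that need inducer, keep the lowest useful level present before and after dilution. Inducing only at refeeding would measure synthesis and fluorophore maturation as well as relocalization.
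- Image before dilution, then dilute to an OD600 of 0.05 to 0.1. Sample at 15, 30 and 60 minutes, then hourly through the first division. Add points where the pilot shows changes.
- Image within ten minutes on agarose pads containing the medium's salts, staggering the starts to keep up.

Include an empty vector for autofluorescence, which can rise during starvation, and free fluorescent protein for nonspecific foci. Exponential cells define each working position, while dilution into spent medium controls for handling. Check that each fusion preserves normal growth and shape, and use a western blot to confirm that it survives starvation intact.

With fixed exposures for each protein, measure at least 200 cells per point. Record size, total fluorescence, midcell enrichment, and focus number, brightness and position. Starved cells can show FtsZ1 foci equally often with or without inducer, but uninduced spots tend to be multiple, small and much dimmer, clearing within about 12 hours of regrowth. If single bright foci outlast that in your pilot, reduce induction. Stain DNA in a parallel sample, since nucleoid compaction can mimic relocalization.

Plot the fraction of cells showing the working pattern, and compare the times at which each protein completes half its change, calculated per replicate. Report these relative to each strain's onset of growth too, so that a longer lag is not mistaken for later recruitment.

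If two proteins are too close to order, tag both in one strain and follow cells on a sealed, heated nutrient pad.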